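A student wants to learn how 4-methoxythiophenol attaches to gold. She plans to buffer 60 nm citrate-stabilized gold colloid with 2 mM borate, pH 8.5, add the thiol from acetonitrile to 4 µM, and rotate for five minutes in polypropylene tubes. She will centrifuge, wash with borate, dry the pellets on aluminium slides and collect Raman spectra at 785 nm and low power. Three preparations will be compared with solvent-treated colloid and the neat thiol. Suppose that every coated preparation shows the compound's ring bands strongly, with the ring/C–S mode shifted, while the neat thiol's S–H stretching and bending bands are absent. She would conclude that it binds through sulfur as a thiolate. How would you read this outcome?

Missing S–H bands suggest that the sulfur has lost its proton, but that can happen without binding to gold. This thiol has a pKa of roughly 7, so it is already mostly thiolate at pH 8.5. Could she simply be seeing its dried salt? That seems unlikely, because the wash should remove most free thiolate, and the trace left from a 4 µM solution would give little signal without surface enhancement. Strong ring bands after washing place the molecules at the gold, while the shifted ring/C–S mode fits a change in bonding at sulfur. A thiolate held against gold is also far more likely to bind through sulfur than through its ring or methoxy oxygen.

Oxidation to the disulfide would likewise remove the S–H bands. However, the exposure is brief and dilute, and aromatic disulfides generally cleave on gold to give the same bound thiolate. An intact thiol might have one band weakened by its orientation, but that explains the loss of both the stretch and the bend, together with the shift, much less well, especially at this pH.

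Five minutes may not produce a fully ordered monolayer, but attachment is fast and she is making no claim about packing. The dose is, as a rough estimate, on the order of a monolayer for a typical colloid, so thick deposits are unlikely. Solvent-treated colloid accounts for citrate, borate and slide backgrounds. Low power at 785 nm limits photochemistry, and the compound lacks the amino or nitro groups that make some other thiophenols prone to coupling under the laser.

I would read this outcome as she does, with no changes: the compound binds through sulfur as a thiolate. Taking the retention, shift and missing bands together, I am quite confident that the risk of a different attachment mode in these preparations is small.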